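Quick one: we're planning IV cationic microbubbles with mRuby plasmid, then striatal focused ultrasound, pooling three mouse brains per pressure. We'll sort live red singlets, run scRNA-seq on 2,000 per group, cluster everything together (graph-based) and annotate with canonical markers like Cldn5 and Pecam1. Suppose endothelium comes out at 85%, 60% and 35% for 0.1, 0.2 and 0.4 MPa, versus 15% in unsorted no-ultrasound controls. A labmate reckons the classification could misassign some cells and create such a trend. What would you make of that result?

The detail that matters is that you're clustering everything together. Cells from all three pressures get their labels from the same boundaries, so the rule for calling something endothelial doesn't shift between groups. Brain endothelium is also among the easiest populations to recognise. Cldn5 and Pecam1 come with Flt1, Slco1a4 and a large programme of other genes, so a cell that happens to lack reads for one marker still lands in the right cluster.

For your labmate to be right, the error would have to be both huge and dependent on pressure. Going from 85% to 35% means a difference of about 1,000 cells out of 2,000. The realistic ambiguities, such as endothelial cells carrying pericyte fragments or cells with ambient RNA, usually affect something like a few percent of live sorted singlets, and would occur in every group. A shared error rate would tend to flatten the trend. Higher pressure might induce stress genes and split off an endothelial subcluster, but those cells would keep enough of their identity that you wouldn't annotate them as astrocytes or microglia. Misassignment could move the figures by a few points, but it isn't a credible source of fifty.

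I'd take the result as showing that transfection is strongly selective for endothelium at low pressure and becomes less so as pressure rises. Against the 15% baseline among recovered cells, endothelium is enriched about 5.7-fold at 0.1 MPa, 4-fold at 0.2 MPa and 2.3-fold at 0.4 MPa. That fits the mechanism well. Gently oscillating bubbles deliver plasmid mainly to the cells lining the vessel, while stronger oscillation opens the barrier and lets it reach cells beyond, which then make up a growing share of the red population. If endothelial selectivity is your aim, 0.1 MPa is the best of the three.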